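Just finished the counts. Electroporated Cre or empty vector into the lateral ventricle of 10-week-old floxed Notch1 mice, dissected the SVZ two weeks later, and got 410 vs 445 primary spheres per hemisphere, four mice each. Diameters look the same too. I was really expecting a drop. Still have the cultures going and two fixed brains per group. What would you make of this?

My best bet is that your spheres came from cells that never lost Notch1. Adult ventricle electroporation mostly reaches cells in the ependymal layer and appears to miss the sphere-forming lineage almost entirely, even with a GFAP promoter or a longer chase. So 410 versus 445 says little about Notch1 in stem cells.

The assay could also hide a real effect. Primary spheres come largely from transit-amplifying cells and activated stem cells, so a maintenance defect may only emerge with passaging. Compensation by other Notch receptors is possible, but I would consider either only after confirming deletion.

Start by taking DNA from each culture now, before mutant cells can be outgrown, and running PCR for the floxed and recombined alleles. A bulk deletion band could come from the tiny, transient clusters that electroporated cells form, so also genotype 20 to 30 individual full-sized spheres per Cre mouse. I expect few or none to be deleted. If most have lost both copies, Notch1 is probably dispensable for primary sphere formation under these conditions. In that case, replate at equal, low density for two or three passages to test self-renewal.

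Undeleted spheres would not show that Notch1 is required, but the fixed brains can separate poor delivery from delivery to the wrong cells. If you included a reporter, stain for it with GFAP, Sox2 and DCX, using S100β to identify ependyma. An empty wall points to delivery, while a labelled lining with undeleted spheres fits the wrong cells. Without a reporter, try Cre staining, although a negative at two weeks is inconclusive.

The quickest fallback is to treat your empty vector cultures with Cre-GFP or GFP virus, sort, confirm deletion and compare sphere formation. For the next animals, switch to GFAP-CreERT2, which reaches sphere-forming cells along with other astrocytes. Add a Cre reporter such as Ai14 and compare labelled cells and spheres in floxed and wild-type mice, both given tamoxifen, at two and six weeks.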